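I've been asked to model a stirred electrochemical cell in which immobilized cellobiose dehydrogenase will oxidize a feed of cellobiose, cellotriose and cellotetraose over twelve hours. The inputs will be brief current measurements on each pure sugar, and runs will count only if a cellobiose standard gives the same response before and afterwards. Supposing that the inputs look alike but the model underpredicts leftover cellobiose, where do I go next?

Most people would blame a decaying electrode, but the bracketing standards would exclude that. I'm more struck that every parameter comes from one substrate over a short interval, while the output concerns several over a long one. A model built that way cannot contain any preference that appears only during joint conversion, however precisely I repeat its inputs.

Here the longer chains might be taking more than their allotted share. A soluble AA3_1 dehydrogenase can do that despite near-equal efficiencies, through no established mechanism. Whether an immobilized one does is an open question. If so, lowering my fitted enzyme activity to match cellobiose would leave the other two predictions wrong.

Similar responses to pure sugars don't guarantee equal consumption from a feed, and current can't tell me which sugar supplied the electrons. I'll therefore run an equimolar mixture in the actual cell, at its working potential, in triplicate. I'll withdraw samples at around 1, 3 and 7 hours and quantify each sugar and acid by chromatography. From the converted fractions I'll calculate ln(1 − fA)/ln(1 − fB). A steady value can replace the model's assumed ratio, while a drifting one will send me to test added product acids.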